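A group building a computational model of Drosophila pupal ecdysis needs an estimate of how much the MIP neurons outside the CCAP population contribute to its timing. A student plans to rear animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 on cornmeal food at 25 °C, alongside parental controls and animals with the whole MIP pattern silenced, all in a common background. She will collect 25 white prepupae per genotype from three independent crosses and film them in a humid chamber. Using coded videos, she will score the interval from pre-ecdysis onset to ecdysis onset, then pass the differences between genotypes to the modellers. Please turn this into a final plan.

The modellers will treat any shift in the Gal80 animals as the contribution of MIP neurons outside the CCAP population, so other sources of a shift matter. Genetic background and insertion effects are reasonably covered by the common background and parental controls. Differences in developmental rate should matter little, because the interval begins with each animal's own pre-ecdysis, and coded videos protect the judgement of onset. Kir2.1 acts throughout development, which allows compensation, but that limits the interpretation to chronic silencing without spoiling the comparison.

The more serious risk is that the test animals also have partly silenced CCAP neurons. Neither parental control has Gal4 driving Kir2.1 in those cells, whereas the test animals rely on Gal80 arriving early enough, and in sufficient quantity, to block it. Because CCAP neurons are central to pupal ecdysis, escape in a few could lengthen the interval and be credited to the wrong population. Silencing the whole MIP pattern cannot settle this, since an intermediate delay fits both incomplete protection and a real contribution from each population. Suppression may well be complete, but the videos cannot show it.

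The crosses, sample sizes and filming should proceed as proposed once suppression is confirmed in the experimental genotype. The student should stain about ten nervous systems, dissected shortly before pupal ecdysis, for CCAP and the GFP tag on Kir2.1, using a UAS reporter if the channel is untagged. Animals lacking Gal80 should be processed alongside. GFP should disappear from CCAP cells and persist in the other MIP neurons. If it does, the timing differences can go to the modellers with their uncertainty across crosses; otherwise, they cannot be assigned to the non-CCAP neurons.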